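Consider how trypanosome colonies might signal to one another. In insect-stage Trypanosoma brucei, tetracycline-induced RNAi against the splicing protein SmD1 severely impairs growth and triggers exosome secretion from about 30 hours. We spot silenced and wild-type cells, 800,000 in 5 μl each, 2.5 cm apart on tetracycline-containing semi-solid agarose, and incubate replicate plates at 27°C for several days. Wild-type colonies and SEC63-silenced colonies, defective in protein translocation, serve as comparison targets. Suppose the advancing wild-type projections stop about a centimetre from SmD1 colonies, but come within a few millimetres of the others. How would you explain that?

A centimetre of empty agarose implies something acting at a distance, so I would first ask what else travels with those cells. Tetracycline can affect mitochondria at high doses, but induction doses are low and it is spread throughout every plate, so it cannot readily create a boundary around one target. Selection antibiotics in the inoculum could inhibit wild-type cells, but 5 μl spreading through roughly a millilitre of gel is diluted about two-hundredfold. The SEC63 inoculum should carry similar drugs, and the same volume of liquid to disturb the surface.

Metabolism and cell death deserve more thought, because trypanosomes respond to pH gradients and ailing cells leak their contents. Yet a growth-arrested colony should acidify and deplete its surroundings less than a thriving wild-type one. SEC63-silenced cells are also severely compromised, so general sickness would have to be much greater in the SmD1 colonies to explain the difference. That is possible, but less likely than a difference in what they secrete.

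My reading is that SmD1-silenced cells release a signal that repels or arrests migrating wild-type cells, with exosomes the leading candidate. Secretion from about 30 hours fits an encounter over several days, although vesicles diffuse slowly and would probably need spreading in the surface liquid, or a smaller released component, to act that far away. The plates alone do not identify the carrier. To do that, spot washed exosomes beside wild-type colonies and compare them with vesicle-depleted supernatant and an equivalent preparation from uninduced cells.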